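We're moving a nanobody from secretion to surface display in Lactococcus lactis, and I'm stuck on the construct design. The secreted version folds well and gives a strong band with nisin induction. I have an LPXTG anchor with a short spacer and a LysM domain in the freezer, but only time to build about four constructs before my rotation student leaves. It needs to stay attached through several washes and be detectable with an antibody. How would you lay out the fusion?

I'd back the LPXTG anchor, with a longer spacer. Sortase attaches it covalently, so it will survive washing, but a short spacer can leave the nanobody buried in the wall. Keep your working nisin promoter, signal peptide and cleavage junction, followed by the nanobody, a short flexible linker, a myc or FLAG tag, the spacer and the anchor. The anchor must be last, with its hydrophobic stretch and charged tail intact. Placing the tag beside the nanobody makes staining a reasonable guide to exposure.

Build the first construct with your existing short spacer, the second with about 100 to 150 residues, and the third with about 200 to 250. The wall-spanning region of lactococcal PrtP or streptococcal M6 is a good source. Use the fourth for nanobody, tag, linker and C-terminal LysM, as a hedge against poor sortase processing. LysM binds noncovalently and can move between cells, so it's better for coating untransformed bacteria than for stringent washing. Your secreting strain provides a control for unanchored nanobody sticking to the cells.

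Clone all four in parallel from one shared front end, preferably straight into L. lactis, since these fusions can be unstable in E. coli. Induce at OD600 0.4 to 0.5 with 0.1, 1 and 10 ng/mL nisin for three hours at 30°C. Display often tolerates less induction than secretion does.

Stain intact, unfixed cells with anti-tag antibody and separately with labelled antigen, and compare by flow after one wash and after your full series. Choose on retained antigen binding, since a tag can be visible on an inactive nanobody.

If staining is poor, blot the supernatant and a mutanolysin wall digest. Protein in the wall suggests burial, so go longer, while protein in the supernatant suggests failed anchoring or clipping. Smaller fragments would make me try an htrA-deficient host, which needs no new cloning. Have your student freeze sequence-verified stocks before starting the assays, so anyone can finish the testing.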